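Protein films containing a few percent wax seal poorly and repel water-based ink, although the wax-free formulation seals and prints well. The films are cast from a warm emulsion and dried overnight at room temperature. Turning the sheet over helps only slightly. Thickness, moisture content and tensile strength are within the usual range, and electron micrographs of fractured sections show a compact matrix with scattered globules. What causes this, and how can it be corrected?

The most likely cause is a thin layer of wax on the film surfaces, which blocks both wetting and protein fusion at the seal. Creaming enriches the top, but wax can also collect on the underside, which would explain the small benefit from turning the sheet. Such layers can leave bulk properties unchanged and are easily missed in electron micrographs of fractures, which mainly show relief. The globules show only that some wax remains inside.

To confirm it, wipe both faces of a strip with warm heptane in a fume hood, let it dry, and repeat the ink and seal tests alongside a similarly wiped wax-free control. Recovery points to surface wax. To locate it, cast a film with the wax stained with Sudan III before emulsifying, and look for colored bands at both faces in cross-sections by light microscopy at about 200×, comparing with the control. ATR-FTIR of each face can support this, but a missing wax carbonyl peak does not exclude a layer.

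To correct it, make a finer, more stable emulsion. Homogenize 10 to 15 °C above the wax melting point for 3 to 5 minutes, aiming for droplets around a micrometer or smaller, and cool with stirring to solidify them before casting. Higher solids and faster drying, well below the melting point, further limit migration. If needed, halve the wax and minimize added surfactant, which can also weaken seals.

Recheck water vapor permeability, because the surface wax may provide much of the barrier. If that suffers, cast the emulsion onto a partly dried wax-free layer and seal and print on that face. Corona treatment is an alternative for printing, but is less dependable for sealing.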